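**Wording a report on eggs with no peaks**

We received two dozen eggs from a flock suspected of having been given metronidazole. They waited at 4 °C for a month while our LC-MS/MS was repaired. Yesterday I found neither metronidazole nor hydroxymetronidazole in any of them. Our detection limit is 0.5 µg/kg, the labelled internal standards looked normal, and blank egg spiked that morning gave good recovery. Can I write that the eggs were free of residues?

**Accepted answer**

That wording could clear a flock whose eggs were positive on arrival. A month of refrigeration leaves only around two fifths of the metronidazole and a quarter of the hydroxymetronidazole. An egg starting with 1 µg/kg of each would end near 0.4 and 0.25 µg/kg, and you could miss both. Your spike and internal standards were added after the wait, so they say nothing about it.

Write this instead: "Not detected after one month at 4 °C. Residues at the time of sampling cannot be excluded."

Then freeze whatever remains, which saves only what is still there. Reanalyse it with a more sensitive validated preparation, such as solid-phase extraction with concentration, using egg-matrix standards from below 0.25 µg/kg to above any plausible starting level. If peaks appear, report them as measured. The fractions above are too poorly established for back-calculation, and finding your own would require assaying positive egg before and after storage.

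Request new eggs too, although the birds may have cleared the drug by now. On arrival, homogenise them and freeze aliquots at −20 °C, which protects both compounds for a month.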